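When does "no difference" tell you mainly about the test? Consider fluorescent calcium sensors compared in magnesium-free buffer. Two variants can look alike there and diverge in cells, because magnesium brightens their resting glow by different amounts. The buffer never asks how well they resist it.

Or consider Syrian hamsters housed in winter conditions with abundant food. Weeks can pass without torpor, although the animals are quite capable of it, because scarcity is a major cue. Both negative results come from leaving out the influence that would reveal the property.

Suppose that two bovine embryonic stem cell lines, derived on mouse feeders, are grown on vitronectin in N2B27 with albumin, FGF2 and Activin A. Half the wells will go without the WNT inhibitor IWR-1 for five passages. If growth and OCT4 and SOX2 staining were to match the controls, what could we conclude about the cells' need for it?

A broad claim would rest on one sheltered condition, and needs that arise under challenge cannot show themselves there.

| Case | Sheltered test | Missing influence | What is underrated |
|---|---|---|---|
| Sensor | Plain buffer | Magnesium | A variant's advantage |
| Hamster | Ample food | Shortage | Ability to hibernate |
| Stem cells | Vitronectin | Probably feeder WNT | Need for IWR-1 |

It would be a mistake to infer that the cells had become indifferent to WNT.

Conclude only that IWR-1 was unnecessary for these readouts, in this medium, over five passages. Bovine cells can behave this way and still require it on feeders or when WNT is activated. Results elsewhere are inconsistent, so check the whole pattern. Repeat the comparison, using 2.5 µM IWR-1, with and without the WNT activator CHIR99021 at 3 µM. The activator should remove both markers within four to five passages, and IWR-1 should prevent that. Run withdrawal on feeders alongside. Before omitting it permanently on vitronectin, verify long-term stability, karyotype and differentiation capacity.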